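Samples bring other substances with them, and these can stifle the reaction used for detection. DNA extracted from sheep nasal swabs can inhibit the PCR for a respiratory bacterium, possibly through sheer excess of background DNA. A tenfold dilution can therefore identify carriers that the undiluted extract misses.

Likewise, the vaccine preservative thimerosal reaches the plate in a competitive antibody assay and lowers the signal, possibly by harming the reagents. Because that assay reads backwards, potency can look too high unless the reference contains preservative too.

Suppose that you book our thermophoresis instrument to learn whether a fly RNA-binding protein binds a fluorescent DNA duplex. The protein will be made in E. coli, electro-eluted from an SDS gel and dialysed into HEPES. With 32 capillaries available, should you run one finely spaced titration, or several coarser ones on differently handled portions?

Your material will go from cells into a sensitive measurement, where anything retained along the way could mute the response. In place of swab inhibitors or preservative, suspect bacterial RNA. It can withstand SDS boiling, electrophoresis and elution, and obscure DNA binding in gel shifts. It may similarly flatten your curve and suggest a non-binder. Neither remedy above transfers, because dilution reduces protein and RNA together, and a matched reference uncovers nothing.

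We advise the coarser series. Compare mock-treated protein with protein given RNases A and T1, starting at 0.5 and 20 units per 500 ng for 30 minutes at 37°C. Reserve capillaries for DNA plus RNase, which can bind each other. Before accepting weak binding, check that the treated protein remains dissolved and that its RNA is gone, using a gel and absorbance. Otherwise, ask us about anion exchange or on-column urea washing and refolding.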